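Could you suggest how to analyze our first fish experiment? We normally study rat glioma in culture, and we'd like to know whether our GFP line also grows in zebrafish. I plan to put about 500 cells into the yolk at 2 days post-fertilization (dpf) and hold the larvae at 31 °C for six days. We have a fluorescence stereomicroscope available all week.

Most people would photograph the first and last days and calculate a growth rate. A low value would tell you little, since yolk grafts can increase, hold steady, or shrink even if the line flourishes in other tissue.

It could also conceal a reversal. With mouse B16 melanoma at your temperature, expect roughly 1.7-fold expansion over three days, or 2.5-fold for tumor-repopulating cells, followed by sudden loss at 5 to 6 dpf. That loss is preventable with dexamethasone, so host immunity is suspected. Findings are inconsistent across labs, so establish your own pattern.

1. Inject one cell preparation into yolk in some larvae and brain in others, keeping all at 31 °C.
2. Photograph them every day, recording larval age.
3. Sum area × mean intensity across deposits to obtain B, and verify that it is proportional to injected cell number.
4. If B peaks, keep that day for the main experiment, reporting B(peak)/B(0) and B(final)/B(peak). Otherwise, use B(final)/B(0).
5. If B falls, compare a tolerated dexamethasone dose with vehicle.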